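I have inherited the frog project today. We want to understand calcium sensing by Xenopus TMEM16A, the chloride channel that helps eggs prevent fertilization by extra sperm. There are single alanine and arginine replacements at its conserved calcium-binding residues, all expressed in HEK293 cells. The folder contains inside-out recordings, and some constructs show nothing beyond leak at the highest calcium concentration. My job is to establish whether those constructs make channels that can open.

More calcium cannot settle a negative result, because it depends on the very site we altered. Strontium prefers the same oxygen ligands and will probably fail with it. I need whichever activator best survives the mutations, however feeble it looks on wildtype.

For mouse TMEM16A, that is cadmium. Its wildtype EC50 is around 1 mM, compared with 1 µM for calcium, yet it opens some mutants that 10 mM calcium or strontium cannot. It needs no introduced cysteine. That knowledge rests on mouse single mutants, and cadmium blocks some channels, so I must check it in the frog protein.

1. I will screen chemically different ions, including calcium, strontium and cadmium, on wildtype and the worst mutants at +60 mV. I will choose by how well activity holds up in the mutants.

2. For cadmium, I will dissolve CdCl₂ in 140 mM NaCl and 10 mM HEPES at pH 7.2, leaving out EGTA and all other chelators. The series will span 10 µM to 10 mM. Stopping at 100 µM could miss activation altogether.

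3. I will fit I = Imax/[1 + (EC50/c)^h], with c the concentration and h the Hill coefficient. A curve that is still climbing gives me only a lower bound on the EC50.

4. If cadmium holds up, every experimental patch will get its calcium series first and about 10 mM cadmium at the end. I will confirm that the current washes out and that untransfected cells lack it.

5. I will read current in cadmium alone as evidence that the protein reached the membrane and can open, but responds poorly to calcium. If both ions fail, I will leave the question open, especially if the patch may have run down.

I won't treat the cadmium current as the maximum, since 10 mM may not saturate. Nor will I take it to mean that the calcium site is intact, because cadmium might act elsewhere.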